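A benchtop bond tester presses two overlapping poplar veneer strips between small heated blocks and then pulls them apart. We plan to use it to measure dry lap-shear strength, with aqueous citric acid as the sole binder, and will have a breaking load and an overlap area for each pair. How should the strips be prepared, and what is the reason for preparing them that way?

A hasty result from identically coated strips could wrongly dismiss the binder. Strength is load divided by overlap area, so it reflects how that one joint was assembled. In poplar panels, two equally treated faces delaminate severely, while treated against untreated bonds well. The failure is only briefly reported and its reason is unknown: coating both changes placement and doubles the acid. Since your instrument differs from a panel press, compare both arrangements for delamination and dry shear. Start with about 134 g/m² of 50% solution on one strip, dried, and leave its partner bare.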